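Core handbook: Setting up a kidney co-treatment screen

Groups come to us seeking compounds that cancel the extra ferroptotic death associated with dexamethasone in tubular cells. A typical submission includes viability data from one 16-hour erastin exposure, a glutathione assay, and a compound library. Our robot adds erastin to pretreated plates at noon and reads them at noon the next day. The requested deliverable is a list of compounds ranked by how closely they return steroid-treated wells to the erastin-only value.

1. Establish the steroid's direction of effect before ranking anything. Dexamethasone can increase death at 16 hours and decrease it at 24. A compound that restores the erastin-only value could therefore be removing protection.
2. Run a pilot in screening plates, with constant pretreatment, from death onset through heavy control death. Reversal has been shown in only one line, so its occurrence and timing need local confirmation.
3. Divide viability with steroid and erastin by viability with vehicle and erastin, separately by replicate and time. Require a treatment-by-time interaction and ratios on both sides of 1, because controls merely catching up is not reversal.
4. If the direction changes, screen in both phases. Favor compounds that improve early survival and preserve late survival, since an averaged score hides that tradeoff.
5. Profile hits for labile iron, ferritin heavy chain, and glutathione, with steroid-only controls. Receptor-driven iron storage probably outweighs antioxidant loss later, although this needs testing by iron repletion.
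6. Confirm hits with LDH and C11-BODIPY, using ferrostatin-1 and deferoxamine as rescue controls, so that the ranking reflects ferroptosis.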